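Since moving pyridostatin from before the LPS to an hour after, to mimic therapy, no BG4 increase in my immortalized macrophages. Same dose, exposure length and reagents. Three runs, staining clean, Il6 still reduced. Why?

Most likely it's the order of addition. In immortalized macrophages, LPS given before or with pyridostatin can prevent the BG4 increase, whereas an increase established first survives later LPS. With three clean runs, I'd consider these explanations before touching the staining.

1. LPS has prevented the increase. Why is unsettled, but stabilizing transient G4s may shut down transcription, removing the single-stranded DNA that lets G4s form.
2. The harvest has moved. The same exposure now ends later after LPS, when chromatin and cell cycle state may differ. Use time-matched controls and compare nuclei with similar DNA content.
3. Activated cells deliver less drug to the nucleus, perhaps through lysosomal trapping. Check viability with LPS present before raising the dose, since the combination can be toxic above about 25 µM.

Run both schedules together, each with vehicle, LPS alone, pyridostatin alone and the combination. Compare raw integrated nuclear intensity too, because crowded foci merge, though LPS alone should change little. An increase with pyridostatin alone or first, but not after LPS, supports the first explanation, unless matching DNA content restores it, which supports the second. If pyridostatin alone is flat, try a dose series.

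Keep your therapeutic schedule for Il6, and show stabilization with pyridostatin versus vehicle without LPS, at the same dose and exposure. That won't prove G4s cause the suppression. Il6 can fall without a global BG4 change, through either a few local G4s or an indirect effect such as DNA damage. Add gamma-H2AX to that experiment. BG4 ChIP-qPCR at Il6 needs the same four conditions, since promoter G4 signal can also disappear with the combination.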